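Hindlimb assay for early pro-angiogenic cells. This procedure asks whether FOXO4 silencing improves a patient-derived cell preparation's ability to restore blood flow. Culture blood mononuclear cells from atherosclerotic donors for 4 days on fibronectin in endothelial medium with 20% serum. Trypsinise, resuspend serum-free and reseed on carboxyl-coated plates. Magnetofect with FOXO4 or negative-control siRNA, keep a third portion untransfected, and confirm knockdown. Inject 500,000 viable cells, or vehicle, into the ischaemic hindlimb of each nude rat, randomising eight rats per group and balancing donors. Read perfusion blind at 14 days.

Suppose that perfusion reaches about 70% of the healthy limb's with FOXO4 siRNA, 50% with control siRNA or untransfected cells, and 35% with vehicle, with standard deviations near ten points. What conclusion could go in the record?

My first question is whether magnetofection changes what these cells are. Four-day adherent blood cultures are largely monocyte-like and could respond to particles or RNA. But control-siRNA cells undergo the same procedure and perform like untransfected cells, both at 50%. A general transfection effect would have to supply twenty points in one transfected group and none in the other, so it cannot reasonably explain the gain.

With eight rats per group and standard deviations near ten, I get a standard error of roughly five points for a difference. The twenty-point gain is therefore convincing, and the fifteen-point benefit of control cells over vehicle is also supported.

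I also consider a sequence-specific off-target effect, which confirmed knockdown does not exclude. It would have to produce a large benefit by coincidence, whereas reducing FOXO4, which can promote stress-induced apoptosis, is a plausible route. A second sequence would strengthen that attribution.

I would record that FOXO4 siRNA treatment improved the ability of early pro-angiogenic cells from atherosclerotic donors to restore hindlimb perfusion in nude rats at 14 days, reaching about 70% of the healthy limb, against 50% with control cells and 35% with vehicle. This supports a benefit of FOXO4 silencing, without establishing whether it acts through cell survival, secreted factors or another mechanism.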